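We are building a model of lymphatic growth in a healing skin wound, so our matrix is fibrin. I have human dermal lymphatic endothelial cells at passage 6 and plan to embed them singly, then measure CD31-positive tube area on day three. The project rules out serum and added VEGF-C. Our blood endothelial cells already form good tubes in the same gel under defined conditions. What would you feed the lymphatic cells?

Most people would first reach for the blood endothelial mixture of IL-3, SCF, SDF-1α, FGF-2 and insulin. On its own, it tends to leave lymphatic cells as cords with few lumens, and those cords seem to fragment as time passes.

Keep that mixture as your base, using 40 ng/mL for each of the first three and 50 ng/mL FGF-2 in Medium 199, with insulin from Reduced Serum Supplement II. Then add IBMX to 100 µM and forskolin, SB239063 and tubacin to 10 µM each. This combination opposes regression and promotes tubes in fibrin as well as collagen.

Cast your fibrin as usual, and put the complete mixture on the moment it has set. Replace it, drugs included, after two days, and fix after three. Look for branching networks, and reslice your confocal stacks to make sure they are hollow before scoring area at fixed locations.

I cannot tell you how large the gain will be, because the evidence is mainly images from one group. Run drug-free gels in parallel, and test durability separately if your wound model must last longer.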